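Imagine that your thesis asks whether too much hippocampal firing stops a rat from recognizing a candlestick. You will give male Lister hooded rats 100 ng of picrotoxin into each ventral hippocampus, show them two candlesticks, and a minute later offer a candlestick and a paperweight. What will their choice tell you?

Most of you would read indifference as forgetting, which overlooks what else the drug does. Even this dose reduces sampling and can give most rats seizure-related shakes, without any footshock or thirst. Indifference may arise from that, or from failed recognition. And don't assume one minute leaves the hippocampus out: silencing its dorsal part impairs preference at that interval.

Different labs get different answers, so get your own. Pilot against saline, watch for signs for thirty minutes, and measure sampling, movement and preference. If your thesis needs hippocampal dependence, add dorsal muscimol.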